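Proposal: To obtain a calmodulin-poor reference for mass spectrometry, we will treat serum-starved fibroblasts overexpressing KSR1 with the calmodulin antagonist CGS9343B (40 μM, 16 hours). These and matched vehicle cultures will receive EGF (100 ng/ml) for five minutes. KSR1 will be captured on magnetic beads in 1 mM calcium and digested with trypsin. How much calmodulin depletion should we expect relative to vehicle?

Review: This design treats an inhibitor as a way to remove a partner, yet a stimulus intervenes before harvest. Inhibiting a protein needn't detach it. If the stimulus is what normally separates the pair, interference can leave them together after the controls have parted.

I expect enrichment. In this line, EGF removes nearly all recoverable calmodulin from KSR1 by one minute, whereas cells given CGS9343B start with normal binding and retain it. Hours on beads in calcium do not level the two. Your intended calmodulin-poor reference would be the calmodulin-rich sample, reversing every comparison built on it.

Before booking instrument time, blot pull-downs taken after 0, 1, 5 and 10 minutes of EGF alone to confirm the loss. Next, cross drug or vehicle with EGF or no EGF in three independent experiments, normalizing calmodulin to captured KSR1, to verify that the drug prevents it. With resting vehicle at 1, three conditions should lie near 1 and stimulated vehicle near 0. Use that last condition as your calmodulin-poor material.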